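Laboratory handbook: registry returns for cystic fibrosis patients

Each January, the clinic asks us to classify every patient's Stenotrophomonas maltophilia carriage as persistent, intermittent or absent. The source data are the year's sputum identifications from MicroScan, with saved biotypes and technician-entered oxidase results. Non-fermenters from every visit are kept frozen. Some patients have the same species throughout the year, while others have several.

Most people would start by counting the reported names. That can make persistent carriage look intermittent, because some oxidase products read S. maltophilia as positive, which alone can change MicroScan's answer.

1. Verify two manufacturers' products on the standard controls and preferably ten or more confirmed S. maltophilia. Controls alone, or one strain, can miss the difference. Use shared overnight blood agar cultures and each label's reading time.
2. Designate the deciding product beforehand, so that patient history cannot sway entries. Prefer negative S. maltophilia readings with reliable positive controls.
3. Retest stored oxidase-positive non-fermenters with the brand not originally used, since a product cannot expose its own bias. Retain positives on which both agree, because some strains are truly positive.
4. Recalculate overturned entries with the wells untouched, which isolates the effect of oxidase. S. maltophilia emerging at a probability of at least 85% points to that step.
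5. Classify patients from the reviewed names. File both readings, products, lots and our disagreement rate, because these precautions rest on limited evidence and need local checking.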